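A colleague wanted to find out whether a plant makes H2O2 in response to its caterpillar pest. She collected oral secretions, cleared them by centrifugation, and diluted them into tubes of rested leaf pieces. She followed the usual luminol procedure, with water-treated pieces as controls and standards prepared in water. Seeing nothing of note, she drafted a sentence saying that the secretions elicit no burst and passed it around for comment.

The sentence is premature. Secretions can trigger peroxide production while suppressing the light used to detect it, and standards in water cannot reveal this. Crude Mythimna loreyi material can conceal a rice leaf burst entirely, even at 1:500. Evidence is limited to that pairing, so she should check her own material.

Without tissue, she should read water and working-strength secretions five minutes after adding 2 µM H2O2, alongside unspiked tubes. Recovery is (spiked sample − unspiked sample) / (spiked water − unspiked water). A value well below one indicates interference.

The remedy is to dialyze the unheated supernatant against cold water through a 3.5 kDa membrane, keep what stays inside, and recheck recovery. Boiling is unlikely to remove a small inhibitor, and diluting sacrifices elicitor activity.

She should then repeat the treatment at 1:100, corrected for swelling, sampling beforehand and around hours one, three and five. Changes from baseline should be compared with those of water controls. Her revised sentence must refer to the high-molecular-weight fraction, since dialysis can also remove small elicitors.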